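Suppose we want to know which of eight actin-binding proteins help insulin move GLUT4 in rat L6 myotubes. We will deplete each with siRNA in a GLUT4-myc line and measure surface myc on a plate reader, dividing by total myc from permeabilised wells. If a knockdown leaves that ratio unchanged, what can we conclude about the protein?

Start with how the number arises. Surface signal is roughly S = k × T × f, where T is the amount of transporter, f is the fraction at the surface and k is detection efficiency. Dividing by total signal leaves something proportional to f. An unchanged myc ratio therefore describes the distribution of tagged GLUT4 in the engineered line.

Extending that conclusion to native GLUT4 takes two assumptions. The first is that the knockdown leaves native T alone, which the ratio cannot establish. The second is that tagged and native GLUT4 respond alike to knockdown.

That likeness cannot be taken for granted. In at least one 3T3-L1 adipocyte line, the reporter largely misses siRNA effects on native surface GLUT4, despite mere doubling of total GLUT4, similar fractionation and intact sensitivity to Akt inhibition. So those checks cannot certify a reporter. Whether L6 shares the problem is open, and the steps follow from needing to find out.

1. Choose a native readout. In 3T3-L1 cells this would be live LM048 staining, but both LM048 and LM052 are reported not to label native GLUT4 in L6. Try immunoblotting plasma membrane fractions, after confirming that you can resolve an insulin response.
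2. Transfect parental and reporter myotubes together with non-targeting, Rab10 or Trarg1 siRNA. Test with and without 100 nM insulin, three times. These controls come from adipocytes, so if neither affects parental L6, find one that does.
3. Compare surface transferrin receptor responses, and fix transfection first if the lines disagree.
4. Measure total GLUT4. For each line, calculate R = (surface/total after knockdown) ÷ (surface/total in control), under insulin.
5. If parental R falls below 1 and reporter R falls equally, use myc provisionally for trafficking. Otherwise, screen in parental cells.

Whichever way that goes, drop an important actin-binding candidate only after testing native surface and total GLUT4 in parental myotubes.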